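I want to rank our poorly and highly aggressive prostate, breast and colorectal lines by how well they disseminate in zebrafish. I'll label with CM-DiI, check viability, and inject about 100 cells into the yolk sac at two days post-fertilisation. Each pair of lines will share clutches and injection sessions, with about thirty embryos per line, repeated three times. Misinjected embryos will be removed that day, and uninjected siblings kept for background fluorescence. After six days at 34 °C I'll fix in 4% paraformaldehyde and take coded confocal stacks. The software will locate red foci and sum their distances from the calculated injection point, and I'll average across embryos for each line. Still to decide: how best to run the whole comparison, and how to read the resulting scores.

Let's follow the red signal from the dish to the score. It starts in the membranes of viable cells, and some cells stay behind in the needle, so we check the delivered load after injection. Others may go straight into the circulation, but removing misinjected embryos that day deals with those.

Over six days, the dye can stay in a living cell, be diluted by division, or end up in debris and macrophages. Uninjected siblings show us autofluorescence, though not transferred dye. To reverse a ranking, the poorly aggressive line would have to scatter more distant debris than its partner sends out cells. Dead material should mostly remain near the yolk, so this is more likely to add background, and human-specific staining of a subset can confirm that.

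Meanwhile the yolk shrinks and the intestine develops, which can shift cells passively. That movement is local, roughly a few hundred micrometres at most, whereas a tail focus contributes one or two millimetres. Paired lines also share clutches and sessions, so they experience the same development. It should give us a baseline score without creating a large, consistent difference.

Finally, imaging loses dim or pigment-covered cells and merges neighbours, and the software sums what remains. Our number therefore combines how many foci there are with how far they travelled.

We can run the comparison as planned, using pigment-free or PTU-treated embryos, consistent lateral mounting and fixed thresholds. We keep embryos with no spread in the averages, record deaths, and report focus counts and the fraction with distant foci alongside the sum. We should expect the aggressive line to score higher within each pair, and can read that as greater dissemination. Ranking across tissues is looser unless a common reference line links the sessions, and the score reflects survival and spread in a fish at 34 °C, which is only part of metastasis.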